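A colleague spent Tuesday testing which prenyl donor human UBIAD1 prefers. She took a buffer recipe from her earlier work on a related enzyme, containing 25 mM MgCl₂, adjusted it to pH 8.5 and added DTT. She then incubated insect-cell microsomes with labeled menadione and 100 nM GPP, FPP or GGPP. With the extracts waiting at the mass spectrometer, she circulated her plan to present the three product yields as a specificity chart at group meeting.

**Review:** The chart will describe preference at 25 mM magnesium only. Borrowing a family recipe is understandable, but here that ingredient pushes the bars in opposite directions. Microsomal UBIAD1 makes more MK-2 from GPP and MK-3 from FPP as magnesium climbs to 30 mM, whereas MK-4 production from GGPP does best with none supplied. She is likely to understate GGPP use, however tight her replicates are.

She should remake the buffer without divalent metal and test all three donors at 0, 0.1, 1, 10 and 30 mM MgCl₂. Computing 1 − (MK-4 rate with magnesium / MK-4 rate without) will show what each addition costs. Her routine recipes should retain magnesium only for donors that benefit. The revised figure needs one panel for a common buffer and another for individual optima, with concentrations printed on both.

This pattern has not held in every lab or preparation. She should confirm it, along with the pH optimum, in these microsomes and again if she purifies the enzyme or greatly increases the donor.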